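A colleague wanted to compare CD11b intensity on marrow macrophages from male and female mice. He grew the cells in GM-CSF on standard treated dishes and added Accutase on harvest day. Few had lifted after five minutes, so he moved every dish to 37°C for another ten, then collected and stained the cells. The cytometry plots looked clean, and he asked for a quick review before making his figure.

Most people would reach for the incubator too, but that extra warm digestion can lower CD11b staining, and identical handling does not guarantee identical losses. He should repeat the harvest with ten timed minutes of room-temperature Accutase, collect the loose cells in cold serum-containing medium, gently scrape the remainder into cold PBS, and pool them. Because evidence on the size of the loss is sparse, he should check live-cell intensity against dishes scraped after 15 minutes in EDTA on ice, shortening the digestion if it still dims the signal.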